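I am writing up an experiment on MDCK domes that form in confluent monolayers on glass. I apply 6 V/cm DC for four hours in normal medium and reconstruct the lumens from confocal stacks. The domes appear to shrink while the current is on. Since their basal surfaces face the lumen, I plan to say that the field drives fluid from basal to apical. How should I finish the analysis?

Stall migration before assigning a direction. The field makes the monolayer crawl, probably breaching dome rims, so domes that would otherwise fill can deflate.

Titrate LY294002 to near-zero sheet velocity, starting around 25 µM, since excess reverses migration. Remove silicone stencils, preincubate for an hour and maintain the dose. Repeat field and sham with and without it. Keep only domes whose surroundings move less than a cutoff set from shams, blind to volume, and compare their baseline-normalized volumes against treated shams. Expect inflation, but claim only a direction, because the inhibitor might itself alter transport.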